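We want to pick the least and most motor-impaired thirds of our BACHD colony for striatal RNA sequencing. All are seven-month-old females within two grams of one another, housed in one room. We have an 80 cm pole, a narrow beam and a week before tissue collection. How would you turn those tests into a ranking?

Most people would worry about obesity in this line, but so narrow a weight range leaves it little room to sort your animals. The harder issue is that you will select extremes on a score, and extremes collect individuals with plenty of anything that moves it, relevant or not. In brain imaging, enlarged ventricles may make white matter look damaged simply by adding fluid to the measured voxels.

The handiest score here would be completion time, which may be shortened by sliding, weak braking or eagerness to get off a height. Your "least impaired" third could then include badly affected mice, and you might mistake their transcripts for protective ones.

From 2 to 12 months, BACHD mice can finish both tasks sooner than wild-types despite rotarod deficits. Other groups report differing results, and a genotype difference needn't hold among individuals, so check in your colony, with some wild-types for reference. Train on one day, and film five trials the next, at least 30 minutes apart. Count beam slips and pole slides and falls, and plot them against time. Build the ranking on errors, confirm it by rotarod if you can, and never place a fast, error-prone mouse in the mild group.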